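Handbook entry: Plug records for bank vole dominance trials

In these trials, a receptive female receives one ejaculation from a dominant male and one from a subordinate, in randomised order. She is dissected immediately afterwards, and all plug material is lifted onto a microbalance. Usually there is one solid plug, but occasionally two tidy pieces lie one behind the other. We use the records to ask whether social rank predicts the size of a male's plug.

Giving each male one piece can inflate the first male's mass at the second's expense, because the cervical piece may include material from both.

1. Record positions, masses and their total, since these are what you actually observed.
2. Enter both males' masses as missing whenever mixing is suspected, including clean splits, because weighing cannot separate contributions. Report the number excluded.
3. Obtain plug size from single matings after at least a week's rest, so that ownership is certain. Seminal vesicle mass can substitute once shown to predict single-male plug mass in our colony.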